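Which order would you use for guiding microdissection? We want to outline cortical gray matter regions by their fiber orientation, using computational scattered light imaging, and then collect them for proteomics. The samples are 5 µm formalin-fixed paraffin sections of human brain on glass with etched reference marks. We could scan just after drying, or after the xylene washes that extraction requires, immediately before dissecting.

Relocating the regions after handling is the obvious concern, but your etched marks allow that in either order. The more consequential difference is that a solvent step falls between the two imaging times. Washing out one component of a specimen changes its internal refractive index boundaries, and those are what scatter light.

Paraffin is a contaminant to your mass spectrometer, but probably a source of contrast for your camera. After the washes, you'd still see white matter directions, but the cortex would be noise and your outlines arbitrary. Even a stain would bring back only part of the pattern.

Scan just after drying, with the wax intact, when scattering is strong and gray matter can be mapped. Keep the drying temperature below the wax's melting point, set exposure on that section, and hold it through a full circle of 10–15° steps. As the benefit is only sparsely documented, confirm clear cortical peak pairs and draw your outlines before the slide enters xylene.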